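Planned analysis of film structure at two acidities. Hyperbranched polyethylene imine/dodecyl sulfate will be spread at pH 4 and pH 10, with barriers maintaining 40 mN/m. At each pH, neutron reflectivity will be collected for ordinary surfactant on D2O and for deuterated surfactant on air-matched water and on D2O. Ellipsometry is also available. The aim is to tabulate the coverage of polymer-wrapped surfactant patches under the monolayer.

At either pH, these films show no resolved patches with deuterated surfactant on D2O, while the other two isotopic contrasts together fit about 40% coverage. A fully shared structure would therefore put unsupported patches into one curve.

For each pH, we will compare shared coverage with each contrast freed singly, allowing zero. Any clear improvement will prompt new shared fits using other plausible polymer profiles and proton exchange fractions. An adequate shared fit takes precedence.

If none is adequate, thicknesses and monolayer parameters, including bound polymer, will remain common, with chains and headgroups in a 1:1 molar ratio. The volume fractions of patches and the polymer beneath may both reach zero for deuterated surfactant on D2O. They will be tied across the other two contrasts, which alone will supply the tabulated coverage. Zero will be entered as "no structures resolved."

Because the discrepancy could reflect either deuteration or limited sensitivity, replicate films of each composition will undergo ellipsometry at 40 mN/m, time-averaged and corrected for bare liquid. We will claim an isotope effect only for a reproducible shift matching the fitted change.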